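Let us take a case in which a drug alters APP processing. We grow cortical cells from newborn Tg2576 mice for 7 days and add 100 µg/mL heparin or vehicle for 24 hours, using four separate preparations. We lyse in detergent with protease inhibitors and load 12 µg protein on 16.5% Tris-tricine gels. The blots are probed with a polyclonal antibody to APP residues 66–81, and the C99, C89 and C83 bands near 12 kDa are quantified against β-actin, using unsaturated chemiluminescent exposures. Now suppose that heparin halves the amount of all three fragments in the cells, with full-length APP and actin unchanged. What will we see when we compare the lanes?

Detecting these fragments depends on their retaining the antibody's epitope. Residues 66–81 of APP lie near the N-terminus, in the ectodomain. C99, C89 and C83 are the C-terminal stubs left after that ectodomain is shed, and even the longest begins at residue 597 of the APP695 expressed in Tg2576 mice. None contains the epitope. Being polyclonal does not help, because all the specific antibodies recognise the same short peptide.

Your gel should resolve the fragments, and the transgene should make them reasonably abundant, but neither can compensate for this. The antibody will recognise full-length APP and any soluble APP remaining in the lysate. Anything it detects near 12 kDa would be an N-terminal breakdown product or a cross-reacting protein.

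You will therefore see no C99, C89 or C83 bands in either vehicle or heparin lanes. Full-length APP will appear near the top of the gel, actin will be equal, and the lanes will look essentially alike despite the real halving. Reprobe with an antibody to the APP cytoplasmic tail, such as one against residues 676–695, which should show all three fragments at about half the control intensity. A lysate from cells treated with a γ-secretase inhibitor, in which the fragments accumulate, will confirm the bands' identity.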